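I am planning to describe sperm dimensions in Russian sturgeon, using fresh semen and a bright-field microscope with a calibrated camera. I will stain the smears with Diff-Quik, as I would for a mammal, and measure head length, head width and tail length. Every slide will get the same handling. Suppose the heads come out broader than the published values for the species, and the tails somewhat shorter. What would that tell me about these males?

If I reported broad-headed, short-tailed males, I could be crediting the fish with something my staining did. Standard Diff-Quik swells the heads of fresh Russian sturgeon sperm and shows the tails poorly, so I would overmeasure heads and could miss tail tips. Identical handling would leave that bias in every slide.

I can't solve this with the timer. A minute per solution swells heads markedly and still gives faint tails. Five seconds per solution avoids visible swelling, but the tails are barely there to see. Plain eosin on unfixed cells also swells heads at two minutes, and at five seconds it outlines them poorly. Time in the solutions causes the swelling, though which ingredient does it is unknown.

I need Spermac, which shows both parts clearly enough to measure. My steps will be these:

1. I will immerse each smear in the kit's fixative for 5 minutes.
2. I will air-dry it at 37 °C for 15 minutes.
3. I will stain it for 1 minute each in solutions A, B and C, washing in tap water after each.
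4. I will let it air-dry before imaging.

The fixing, drying and washing differ from my routine along with the dyes, so I will copy all of it.

Fixation may shrink cells slightly, so I also want a reference. I will divide one sample among Diff-Quik, Spermac and an unstained, unactivated mount under phase contrast, then measure about 30 heads and tails from each on coded images. Against the unstained cells, larger heads will suggest swelling, smaller heads shrinkage, and shorter tails unseen or broken tips. Small gaps could come from drying or phase halos.

I will order Spermac before collecting semen and base my description of the males on those slides.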